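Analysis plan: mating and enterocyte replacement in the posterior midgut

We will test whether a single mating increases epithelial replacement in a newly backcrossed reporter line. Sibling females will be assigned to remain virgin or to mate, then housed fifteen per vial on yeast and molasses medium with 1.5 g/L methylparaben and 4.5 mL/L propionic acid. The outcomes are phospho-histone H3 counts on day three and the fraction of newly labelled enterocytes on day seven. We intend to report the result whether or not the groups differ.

A quick comparison of group means could label this line unresponsive when its controls were actually stressed. Food occupied by virgins can grow a microbial film despite these preservatives. Gut infection can multiply mitoses severalfold, so a raised virgin baseline could reduce, erase or invert the mating effect. Dissecting more flies would only make that biased estimate more precise.

**Establishing the baseline.** Before the main experiment, we will house virgins at the planned density, temperature and transfer interval, checking daily for shiny or sticky growth. If it appears, both arms will receive about 3 g/L methylparaben with matched solvent. We will accept this recipe only if surfaces remain clear and survival and egg laying stay normal. That check matters because the dose rests on practical experience alone, and the preservative can change the microbiota. Clean pilot vials with low renewal will need no increase.

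**Handling and exclusions.** Both arms will receive fresh vials at intervals of one or two days, shortened if growth persists. Surface condition will be logged at each change. Slimy vials will be excluded before guts are scored, and exclusions will be tabulated by arm.

**Estimation.** We will average each outcome within vials, then divide the mean of the mated vials by the mean of the virgin vials. Resampling whole vials will give a 95% confidence interval. Absolute values will accompany each ratio. Virgins should show sparse mitoses and little replacement by day seven, since complete turnover takes roughly a month.

**Interpreting similar groups.** If virgins are high, we will rerun both arms under the original and film-suppressing conditions. A fall in virgins that uncovers a mating difference will point to husbandry. If both arms are low on clean medium, we will verify copulation, review sampling times and test a responsive strain. We will report no appreciable effect only with a clean baseline and an interval excluding the smallest meaningful change, fixed before scoring.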